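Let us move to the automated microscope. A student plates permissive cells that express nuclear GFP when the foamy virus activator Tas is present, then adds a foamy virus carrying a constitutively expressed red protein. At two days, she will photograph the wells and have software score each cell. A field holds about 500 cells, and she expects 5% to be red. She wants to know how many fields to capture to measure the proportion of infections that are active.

She should start with about forty fields. If you got eight, you probably aimed for a hundred double positives and assumed that half the red cells would be green. A tenth is the better opening guess. Tas has to start from a weak internal promoter, while her red marker can shine from silent or defective genomes. A camera faces the same biology as a cytometer.

The number of cells to score is k/(f × p), with k the desired double positives, f the red fraction and p the active share. Here, 100/(0.05 × 0.1) gives 20,000 cells. The relative standard error, sqrt((1 − p)/k), is near 10%. A treatment that lowered p to 0.01 would demand at least 400 fields.

The one-in-ten figure is not well established across systems, so she should first measure both fractions in a lightly infected well, then report red titer and green share for every condition.

Could she save time by linking red to Tas? The overlap would look splendid, but she would lose sight of the inactive infections that belong in her denominator.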